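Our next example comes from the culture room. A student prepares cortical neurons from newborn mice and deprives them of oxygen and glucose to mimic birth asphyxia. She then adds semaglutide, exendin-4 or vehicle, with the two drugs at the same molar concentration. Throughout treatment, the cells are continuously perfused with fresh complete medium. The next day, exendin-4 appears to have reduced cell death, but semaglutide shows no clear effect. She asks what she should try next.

Now, if she had injected injured pups, I would ask for blood glucose readings and a count of deaths. In those animals, semaglutide can produce lasting hypoglycaemia at a dose where exendin-4 does not, and that probably hides its protection. But look at where her neurons are. They sit in a chamber, with their glucose supplied by a steady flow of medium. There is no pancreas or circulation through which the drug could lower that supply, so she has no reason to add sugar.

She should proceed with ordinary pharmacology. One concentration tells you little, because two agonists can differ in potency and in how much remains free in solution. Semaglutide binds strongly to albumin, so she should check how much her medium contains. Then she should run a concentration-response curve for each drug, with matched vehicle controls, and count dead cells blind to treatment. Her replicates should be independent culture preparations. If the semaglutide curve stays flat, with narrow confidence intervals, she can report that it did not protect under these conditions.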